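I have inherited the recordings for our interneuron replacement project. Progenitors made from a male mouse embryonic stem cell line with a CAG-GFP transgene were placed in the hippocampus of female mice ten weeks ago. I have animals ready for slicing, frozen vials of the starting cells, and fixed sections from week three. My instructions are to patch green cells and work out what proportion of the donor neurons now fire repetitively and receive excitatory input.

A quick tally of green cells could make this graft look younger and less connected than it is. Transgenes can shut down during neuronal differentiation. If the most developed neurons go dark first, my pipette will keep landing on the laggards. The evidence for that bias is thin and concerns human grafts, so I need to measure it in this mouse line.

I will start by thawing a vial, checking that almost every cell glows, and watching for fading as the culture differentiates.

The essential job is to count donor neurons without relying on GFP. Human-specific antibodies are useless here, but the cells are male and the hosts female, so a Y chromosome probe will serve. I will pair it with NeuN, plus SOX2 and DCX for immature cells. Hybridization can destroy GFP fluorescence, so I must image that first.

With the green channel hidden, I will mark Y-positive neurons, and only then grade them as bright, dim or negative. That gives me f, the targetable fraction in each mouse. My threshold must match native fluorescence in live slices, since anti-GFP would reveal cells I could never see at the rig. Poorer visibility in mature cells, or a drop since week three, would point to bias.

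While recording, I will include dim cells, add a red fill, log brightness and core or outlying position, and confirm donor and neuronal identity afterward.

For each property, the overall proportion is p = f × v + (1 − f) × u, where v and u are the proportions in visible and invisible neurons. Without u, I can only bracket p between f × v and f × v + 1 − f, before sampling error. To measure u, I will patch dark cells and keep the Y-positive neurons.

Until then, my figures describe GFP-positive neurons and may omit more mature ones. I cannot assume that dark means mature, or that spontaneous currents come from the host.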